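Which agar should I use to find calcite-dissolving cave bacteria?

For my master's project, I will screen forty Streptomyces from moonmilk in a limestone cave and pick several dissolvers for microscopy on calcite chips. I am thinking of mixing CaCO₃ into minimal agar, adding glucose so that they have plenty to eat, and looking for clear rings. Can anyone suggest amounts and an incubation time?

Leave the glucose out of your main plate. Use minimal agar with 2 g/l CaCO₃ and look for rings after 4 weeks at 28°C.

Feeding the cells sounds as though it should give more acid and more clearing. In fact, many moonmilk Streptomyces stop dissolving carbonate when minimal agar contains glucose. Most make rings without it, and at 5 g/l you should expect your tally to shrink by around two thirds. You may see glucose recommended for 1:100 nutrient agar, where it does help, but that recipe finds far fewer dissolvers.

Here is how to set up:

1. For a litre of a standard base, weigh out 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Add 2 g CaCO₃ and autoclave.
2. Divide the batch and add sterile glucose to one portion at 5 g/l. This gives you a direct check, which is useful because the suppression has yet to be verified with asparagine supplying the nitrogen. Swirl as you pour.
3. Spot twelve or so isolates twice on each medium, and keep blank plates of both.
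4. After the four weeks at 28°C, write down whether each spot grew and, separately, whether it cleared.
5. If both media stay cloudy, investigate growth and the nitrogen source before rejecting the strains.

Rings without sugar do not show that the cells eat carbonate, by the way. They might, but they could also be living on asparagine, agar or nutrients carried over with the inoculum.

Something like one strain in ten clears only with glucose. If your small run turns up any, use both plates for the remaining isolates. If the sugar-free plate gives rings and glucose adds no new strains, screen the rest without sugar and choose your microscopy strains from those plates.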